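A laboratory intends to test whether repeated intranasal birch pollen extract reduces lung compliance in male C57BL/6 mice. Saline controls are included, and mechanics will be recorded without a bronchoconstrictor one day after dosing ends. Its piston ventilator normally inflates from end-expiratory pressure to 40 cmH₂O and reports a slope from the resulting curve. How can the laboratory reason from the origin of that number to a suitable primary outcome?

A ventilator records the volume it adds. Total air volume is therefore V = V₀ + ΔV, where V₀ is whatever the lung held at the start. Fixing the starting pressure does not fix V₀, and compliance, ΔV/ΔP, depends on both volume and inflation history. Degassing sets V₀ to essentially zero and also changes that history. It follows that a partial loop from air-filled lungs and a full-range loop from degassed lungs measure different quantities, even with identical peak pressures.

The distinction is large in female BALB/c mice shortly after repeated house dust mite exposure. Their compliance is about a third lower in full-range loops, slightly lower in partial loops and nearly unchanged by oscillometry. The routine slope could thus miss a deficit here, but the pattern is not established for this sex, strain or allergen.

To check, take a few pollen and saline mice through the routine loop. Then perform terminal degassing by oxygen absorption under deep anesthesia, inflate to 40 cmH₂O and deflate to −10 cmH₂O. For each maneuver, compute D = 100 × (1 − mean exposed compliance/mean control compliance).

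Select the main experiment's outcome by comparing the two values of D, and word the finding for that maneuver alone.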